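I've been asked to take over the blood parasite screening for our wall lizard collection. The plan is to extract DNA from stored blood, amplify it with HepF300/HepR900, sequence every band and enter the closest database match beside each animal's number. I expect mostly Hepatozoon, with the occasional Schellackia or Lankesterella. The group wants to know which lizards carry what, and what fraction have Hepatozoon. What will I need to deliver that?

One name per animal won't do. A lizard with both Hepatozoon and an eimeriorinid can give a clean trace of the eimeriorinid alone. This is known from just a few Podarcis co-infections, so I can't correct for it with a fixed rate. Every Schellackia or Lankesterella read goes into my sheet as "eimeriorinid present, Hepatozoon undetermined", and its extract gets retested by melt-curve qPCR.

The overall fraction has a larger problem. I should expect this PCR to miss about a quarter of the Hepatozoon infections that qPCR would find, far more than those reads explain. So I need qPCR on every animal, including the ones without a band.

I'll use JM4_F/JM5_R with a blank and a known positive, locating the Hepatozoon peak near 81°C with my own standard. Amplification alone won't count, since the eimeriorinid could produce it. Mixed infections add a peak roughly 1–2.5°C higher, which I'll verify by sequencing. No Hepatozoon peak or sequence, with working controls, means "not detected".

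I'll order primers and reagents for the whole collection.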